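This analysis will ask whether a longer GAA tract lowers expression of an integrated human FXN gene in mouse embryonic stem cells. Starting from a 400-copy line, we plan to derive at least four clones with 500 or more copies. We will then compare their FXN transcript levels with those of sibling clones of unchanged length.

Longer clones arise when wild-type Cas9 cuts once beside this tract: a few percent gain roughly 100–240 repeats, while most stay unchanged. D10A nicking yields no detectable expansions and would leave us without a comparison group. We will therefore cut 13 bp downstream, size clones by PCR beside parental DNA, and admit only sequence-confirmed gains to the expression analysis. Because results differ between labs, a pilot will establish our own yield. We will divide the four required clones by that fraction and pick comfortably more colonies than the answer.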